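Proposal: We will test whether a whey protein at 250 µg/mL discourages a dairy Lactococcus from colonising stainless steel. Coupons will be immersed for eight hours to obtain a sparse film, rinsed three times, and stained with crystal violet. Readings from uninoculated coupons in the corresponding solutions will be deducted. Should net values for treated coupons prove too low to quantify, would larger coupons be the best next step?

Review: The deduction treats a bare surface as a stand-in for a colonised one. If colonisation alters how much background a surface collects, the two contributions no longer simply add, and the remainder misleads most when the true signal is small. Whey protein probably deposits on steel and holds dye, and might do so less where bacteria compete with it or break it down. Your low values could then be overcorrection, read as protection against fouling. Larger coupons would scale up the error along with the signal.

In plastic plates, protein alone can stain more heavily than a culture containing it, and subtracting that reading produces false inhibition. Whether steel behaves likewise needs checking, so make the fallback an inspection of raw readings from all four coupon groups: inoculated and sterile, with protein and with buffer. Sterile protein coupons that clearly outstain treated ones would rule out the deduction, although paler ones wouldn't justify it. Use sterile buffer coupons as the blank for both cultures, present protein-only staining as a separate control, and settle doubtful cases by imaging attached cells.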